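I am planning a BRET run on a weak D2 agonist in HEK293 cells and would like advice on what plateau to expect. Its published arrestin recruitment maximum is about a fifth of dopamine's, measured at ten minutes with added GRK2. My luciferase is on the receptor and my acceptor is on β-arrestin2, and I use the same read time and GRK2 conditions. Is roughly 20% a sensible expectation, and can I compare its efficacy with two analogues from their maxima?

Yes, plan on roughly 20%. Weak D2 agonists can climb to dopamine's full maximum when the readout is strongly amplified, as in Gβγ release from GαoA, where spare receptors saturate the sensor. Your acceptor is on arrestin, so you are measuring recruitment to the receptor itself, with little amplification. The published value comes from matching conditions and needs no upward correction.

Run vehicle, dopamine and all three compounds on the same plate, with concentrations extending to about 10 µM. Subtract vehicle, normalise to dopamine and fit ordinary sigmoidal curves with free maxima. Provided the curves level off, rank efficacy for arrestin recruitment by those maxima and their confidence intervals. Include enough independent repeats to resolve a small signal.

Keep the GRK2 amount and read time constant, since both affect curve height. Results for these ligands vary between labs, so include aripiprazole and check that it gives a clearly partial response in your hands.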